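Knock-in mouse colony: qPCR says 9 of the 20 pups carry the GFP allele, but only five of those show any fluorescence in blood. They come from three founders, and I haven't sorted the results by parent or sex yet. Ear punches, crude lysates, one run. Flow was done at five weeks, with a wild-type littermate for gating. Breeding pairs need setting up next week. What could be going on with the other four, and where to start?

Start by sorting the nine positives by founder, sex and transmitting parent. My first suspicion is that one founder passes on an allele that contains GFP but doesn't express it, such as a random insertion or a partial or rearranged knock-in. An internal GFP qPCR can't distinguish those from correct targeting.

If the four are scattered across families, suspect false positives from punch carryover or crude lysate. Late Cqs relative to a reference gene would support that. If they track with sex or transmitting parent, consider X inactivation or imprinting, depending on the locus. Also check the flow plots within the lineage expected to express, since a dim or small population is easily missed in total blood.

This week, take fresh punches from all nine with cleaned tools, purify the DNA and repeat the qPCR with wild-type and no-template controls. Run PCR across both junctions, each with one primer outside the homology arm, and sequence the products. If the four are correctly targeted, check copy number, sequence the whole insert and repeat flow on fresh, unfixed blood beside a bright sibling.

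Set up next week's pairs from fluorescent pups with both junctions confirmed, crossing to wild type and keeping the founder lines separate. Fluorescence alone doesn't prove correct targeting. Hold the other four until the results are in.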